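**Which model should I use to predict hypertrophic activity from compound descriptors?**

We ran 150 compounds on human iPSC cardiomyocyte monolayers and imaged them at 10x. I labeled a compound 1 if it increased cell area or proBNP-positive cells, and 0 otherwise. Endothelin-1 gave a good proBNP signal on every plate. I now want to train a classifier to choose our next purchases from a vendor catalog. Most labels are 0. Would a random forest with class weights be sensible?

A weighted random forest is a fair baseline, but your zeros need attention first. In this cell type, compounds that boost NPPA or NPPB mRNA by two to five times can leave both of your readouts unchanged. Endothelin-1 is so strong that its signal says little about sensitivity to them. Your model could learn to reject moderate actives, and cross-validation against the same labels would not expose the error.

I would rebuild the labels this way.

1. Rerun all 150 compounds with a qPCR readout. Rechecking just the ones cannot correct a false zero. If money is short, run a chemically diverse subset and leave the others unlabeled.
2. Give cells aged 30 days or more a nontoxic dose for 24 hours in medium without serum. Make sure your well format provides sufficient RNA.
3. Put vehicle, endothelin-1 and 10 nM bryostatin-1 in each run. The last stands in for the moderate compounds you risk missing.
4. Assay NPPA and NPPB, as either may respond alone. Get ΔCq by subtracting the averaged ACTB and 18S Cq values, then compute 2^−(ΔCq treated − ΔCq vehicle).
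5. Collapse technical replicates and build confidence intervals over independent differentiations, preferably four or five.
6. Base the cutoff on your vehicle noise. A value of 1.5-fold is only a placeholder.
7. Assign 1 when either gene is convincingly above the cutoff. Assign 0 only when both controls responded and both upper limits are under it. Keep everything else out of training until it has been retested.
8. Now fit the forest, keeping close analogs together in the same validation fold.

Avoid switching to fiber area as a shortcut, because even endothelin-1 can push it down while making the stain brighter. These imaging problems have not been mapped across many lines, so check whether your own pipeline consistently picks out bryostatin-1. Finally, describe the model as predicting hypertrophy-associated gene expression, since the new labels do not show that cells grew.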